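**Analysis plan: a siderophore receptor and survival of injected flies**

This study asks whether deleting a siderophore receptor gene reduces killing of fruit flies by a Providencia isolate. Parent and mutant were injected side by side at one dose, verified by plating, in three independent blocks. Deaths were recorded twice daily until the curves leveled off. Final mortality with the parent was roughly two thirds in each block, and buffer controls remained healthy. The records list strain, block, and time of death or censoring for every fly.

A quick verdict of "dispensable" would overreach if the dose killed every parent-infected fly, because such a dose can conceal a mild defect. In these blocks, about a third outlived infection with the parent, so the assay is not saturated and no lower dose will be added.

We will compare the strains by log-rank test, stratified by block, censoring flies alive at the last count. We will present Kaplan–Meier curves, time to death and final survival with confidence intervals. A nonsignificant result will be reported as no detectable effect on killing after injection at this dose.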